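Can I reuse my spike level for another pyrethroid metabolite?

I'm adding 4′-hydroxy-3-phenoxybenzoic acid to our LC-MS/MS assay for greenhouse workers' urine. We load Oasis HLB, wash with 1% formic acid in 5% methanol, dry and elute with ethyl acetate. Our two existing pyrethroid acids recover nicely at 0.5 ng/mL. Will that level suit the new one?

Your new acid also carries a phenol group, and your other acids won't predict its behavior. With that wash and eluent, expect only around 10% recovery from HLB, whereas Bond Elut Plexa can give nearly all of it. Evidence is limited, so try both with pooled urine, running blanks and triplicates spiked before and after extraction. Recovery is 100 × before area / after area. Include your whole panel, since polar neutrals can favor HLB. Fix the extraction and check suppression before picking a level, because spiking higher won't help real samples.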